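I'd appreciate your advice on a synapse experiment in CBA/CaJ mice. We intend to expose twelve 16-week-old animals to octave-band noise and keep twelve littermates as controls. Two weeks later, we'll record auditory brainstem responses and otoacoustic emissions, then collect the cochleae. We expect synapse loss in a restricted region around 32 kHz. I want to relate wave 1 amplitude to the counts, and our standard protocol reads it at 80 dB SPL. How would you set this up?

Your standard level suits this experiment. The time to change it is when you are predicting broad loss across young, aged and noise-exposed-then-aged CBA/CaJ mice, where 60 dB SPL gives better estimates. You will be looking at a focal lesion two weeks after exposure. For that kind of damage, 80 dB performs at least as well as 60 or 70.

Record with 5 ms tone pips and average 512 clean trials, both at 32 kHz and at a frequency outside the expected lesion. Count synapses at the corresponding places, and relate those counts to wave 1 in your exposed and control ears.

Don't borrow a conversion equation from an aging colony. Models calibrated without focal cases predict this damage poorly, and a softer stimulus doesn't rescue them. If you collect a full level series, you can also calculate the slope of wave 1 growth from threshold to 80 dB and adjust it for emission threshold, which does somewhat better than a single amplitude.

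Let histology establish the size of the lesion, and go ahead at 80 dB SPL.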